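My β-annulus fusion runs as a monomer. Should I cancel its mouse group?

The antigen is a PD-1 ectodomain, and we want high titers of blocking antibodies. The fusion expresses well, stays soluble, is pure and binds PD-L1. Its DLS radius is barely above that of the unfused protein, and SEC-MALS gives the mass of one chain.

Keep the group. Such fusions can look monomeric by both techniques yet be substantially better immunogens, because size in dilute buffer does not settle behavior in tissue. Immunize alongside the identical unfused domain, matching dose and adjuvant, and compare titers and blocking activity.

For earlier hints, look for slightly slower dissociation from immobilized PD-L1 over about six SPR repeats, or greater lymph node signal at 72 hours. Support for either as a predictor is limited, so go ahead even if neither appears, and let the sera answer.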